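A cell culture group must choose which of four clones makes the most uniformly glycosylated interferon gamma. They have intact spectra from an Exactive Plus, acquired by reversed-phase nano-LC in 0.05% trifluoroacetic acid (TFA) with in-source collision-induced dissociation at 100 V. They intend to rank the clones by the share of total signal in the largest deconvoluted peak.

**What could distort the ranking?**

TFA adducts, spaced 113.993 Da apart, split each glycoform's signal and mimic heterogeneity. Even maximum in-source activation can leave them untouched.

**What should the group do first?**

They should reacquire with All Ion Fragmentation at its minimum, 10 eV. Collision-cell activation can cut adducts roughly tenfold. Evidence is limited, so they should compare adducts and sialic acid loss (291.095 Da) with it on and off.

**Would less TFA work?**

Halving it or blending in difluoroacetic acid leaves adducts. If separation allows, complete replacement with 0.05% difluoroacetic acid, plus the collision cell, nearly eliminates them.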